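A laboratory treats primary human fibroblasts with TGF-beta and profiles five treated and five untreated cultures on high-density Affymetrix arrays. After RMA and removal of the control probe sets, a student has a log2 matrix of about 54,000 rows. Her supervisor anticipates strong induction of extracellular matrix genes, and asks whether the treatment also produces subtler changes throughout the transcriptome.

**1. What should she examine before counting significant genes, and why?**

She should plot M, the treated mean minus the untreated mean, against A, their average, and overlay a lowess curve. She should also compare each array with a reference r, the row mean calculated without the highest and lowest quarters of values. Most points belong around M = 0. A slope, arch or S suggests intensity-dependent skew, which ordinary scatter plots can hide.

RMA can leave such skew, especially when induction outweighs repression. When it differs between groups, unchanged genes become significant and can even form the majority of hits, mimicking the subtle response her supervisor asked about. When it differs among replicates, it inflates variance and conceals true effects.

**2. If the plots bend, how does she correct the data?**

She uses global rank-invariant set normalization. She ranks the N rows within each array, finds each row's rank variance across all ten arrays, and eliminates the (N − 5000)/4 highest, about 12,250 here. She performs four such rounds, ranking afresh each time because induced genes push stable ones out of position. This leaves 5,000 rows.

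For each array's values x, she takes M = x − r and A = (x + r)/2, and fits a lowess curve f(A) with span 0.25 to those rows alone, so that real induction does not steer it. She verifies that it tracks them, raising the span toward 0.5 if coverage is uneven and checking the extremes. Finally, she interpolates the curve for every row and tests the values x − f(A).

**3. How should she judge the outcome?**

She should see straighter plots and lower average variance among replicates, and should compare the original and corrected lists before claiming a widespread response. The list may shrink or grow. The method assumes plenty of unchanged genes throughout the intensity range, and addresses neither uniform shifts nor gene-specific batch effects. Its support comes from simulations and real data where the truth was unknown, so an important lost hit merits an independent assay.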